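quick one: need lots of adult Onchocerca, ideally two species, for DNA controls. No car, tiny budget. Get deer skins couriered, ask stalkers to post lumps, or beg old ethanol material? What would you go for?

I'd ask stalkers to post lumps from older red deer, which gets you plenty of adults for little postage. Request nodules from the back and flanks of the skinned carcass for O. flexuosa, and rump and outer thigh nodules from the inner hide separately for O. jakutensis, where it occurs. Specify both surfaces, because flexuosa tends to stay in the muscle fascia while jakutensis comes away with the skin.

Send a photo, labelled tubes and prepaid leakproof packaging. Use ten volumes of 95% ethanol if the carrier permits, otherwise chilled overnight post. Dissect the worms out and sequence cox1 before trusting any as controls.

If you get only one species, ask for discarded lower legs including the carpal and hock joints, where O. skrjabini lies without forming lumps. Old ethanol material is a good backup for a missing species, but ask about formalin exposure and test one piece first. Whole skins aren't worth the freight and may miss flexuosa altogether.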